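How often is a failure just a late success? I read that MG132, which blocks protein breakdown, arrests some human cells when added as their chromosomes part. Fly S2 cells carry on dividing unless dosed thirty to sixty minutes earlier, probably because they absorb it slowly.

Similarly, morpholinos, which alter RNA splicing, act within days in flat cultures but can take weeks in retinal organoids, possibly through slow entry. Raising the dose soon becomes toxic. In both cases, a faster system's clock makes a good treatment look useless.

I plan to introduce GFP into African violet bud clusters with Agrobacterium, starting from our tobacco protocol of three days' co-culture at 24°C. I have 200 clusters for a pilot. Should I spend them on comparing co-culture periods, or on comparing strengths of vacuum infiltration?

I too would be importing a clock. Tobacco is my quick system, violet my possibly slow one, and vacuum my higher dose. If time is limiting, every vacuum treatment could disappoint and I would blame the plant.

I'll compare periods. Impatiens walleriana clusters yield little at two or three days and do well at six or seven, though why is unknown and violets may differ. Longer contact risks overgrowth, which nearly dry paper holds off for up to ten days on Impatiens. So I'll use filter paper with 40 µL of medium per dish of ten, and give four dishes each three, five, six, seven or nine days, scoring GFP and tissue health on one common date.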